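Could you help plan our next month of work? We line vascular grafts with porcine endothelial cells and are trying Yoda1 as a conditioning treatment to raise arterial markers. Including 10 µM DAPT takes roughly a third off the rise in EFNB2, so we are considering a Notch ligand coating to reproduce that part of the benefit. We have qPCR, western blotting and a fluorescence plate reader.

Hold off on the coating until you know why DAPT worked. It can shrink the calcium response to Yoda1 by around 30%, so your cells may simply have received weaker conditioning. Support for that number is slim, and pig cells may differ.

First, compare vehicle, DAPT and 5 µM GI254023X, each with and without Yoda1. GI254023X inhibits ADAM10 and should stop Notch1 processing while preserving influx. Collect protein at 30 minutes for cleaved Notch1 and RNA at two hours.

Alongside, give spare wells 2 µM fura-2-AM for an hour, wash for 30 minutes and read a minute of baseline before stimulating. Match your drug doses and timing exactly. Integrate the 340/380 rise over a set period extending into the plateau, subtract the respective Yoda1-free wells, and calculate the loss as 1 − (drug area / vehicle area).

If GI254023X preserves calcium and reduces EFNB2 induction, pursue Notch, ideally confirming with NOTCH1 knockdown and another calcium recording. If it blocks cleavage but leaves induction intact, suspect reduced influx as the source of your DAPT result.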